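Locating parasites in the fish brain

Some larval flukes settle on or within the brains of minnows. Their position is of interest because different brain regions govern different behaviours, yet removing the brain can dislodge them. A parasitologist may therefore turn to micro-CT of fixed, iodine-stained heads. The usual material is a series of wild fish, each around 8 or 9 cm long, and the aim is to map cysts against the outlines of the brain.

Preparation begins with removal of the two lenses. In an intact head they become intensely iodinated and preferentially absorb low-energy X-rays. The resulting beam hardening produces bands and streaks that could obscure small structures near the orbits. Unstained images do not predict this effect. It is known mainly from pilot work, and its magnitude remains uncertain, so the orbital slices of a trial specimen deserve close inspection.

After any baseline scan, the head is kept moist and each eye is incised for a short distance along the corneal border. The suspensory ligament and accommodatory muscle are divided, and the lens is lifted free. Retaining the eye cup avoids disturbing the optic nerve and brain.

No opening in the skull is required, since iodine diffuses in through the skin, mouth, nostrils and severed neck. A reasonable first schedule is four days in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), with stirring at room temperature and daily renewal. Repeated scans establish when the last region becomes sharply outlined. Larger or armoured hosts require separate penetration tests.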